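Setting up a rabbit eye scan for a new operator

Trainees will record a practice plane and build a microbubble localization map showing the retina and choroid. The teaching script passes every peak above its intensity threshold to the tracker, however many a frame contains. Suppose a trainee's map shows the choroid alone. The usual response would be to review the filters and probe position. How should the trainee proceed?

These maps accumulate bubble positions over many frames. A per-frame cap can erase a layer, as PALA's does to rabbit retina at 200, but this script has none to remove. Troubleshoot normally.

1. Review the filters, because they can reject slow bubbles along with tissue.
2. Check the plane, because it may miss the retinal vessels.
3. Check bubble delivery and the intensity threshold, because weak echoes can go undetected.
4. Correct any fault and rescan. If the retina is still absent, assess its perfusion.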